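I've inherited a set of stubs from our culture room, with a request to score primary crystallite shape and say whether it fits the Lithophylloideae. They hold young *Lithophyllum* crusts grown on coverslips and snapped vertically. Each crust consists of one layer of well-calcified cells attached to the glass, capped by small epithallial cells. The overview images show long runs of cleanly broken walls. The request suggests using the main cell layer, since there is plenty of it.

I should score the main cell layer, just as requested. Choosing the most plentiful tissue goes wrong in thick crusts, where that tissue is perithallus and its primary crystallites often pass for granules. There I would have to seek out the base, or a secondary hypothallus above a buried conceptacle. These crusts have only one layer beneath the epithallus, and it sits on the glass. It is the primary hypothallus, and there is no perithallus to mislead me.

My routine can therefore stay simple.

1. I'll scan each fracture at low magnification and choose undamaged stretches of the main layer.
2. I'll raise the magnification at the boundaries between neighbouring filaments. Cross walls within a filament have too little primary calcification to be useful.
3. I'll identify the outermost wall layer, whose crystallites lie parallel to the membrane. Neither the radial secondary rods nor the granular lumen lining belongs in this score.
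4. I'll judge shape from face-on patches, because plates seen on edge look like rods tracing the cell outline. If rhomboids are present, they should be thin, tightly packed and about 0.3–0.4 µm across, perhaps in stacks.
5. I'll confirm the shape in several cells per crust, write down the tissue each time, and compare crusts using that same layer. Anything unreadable will go down as undetermined.
6. I'll note separately whether the secondary layer has radial rods.

If I find both rhomboidal plates and radial rods, I'll report that the walls support placement in the Lithophylloideae. I won't offer a species name, since close relatives can share both features, and I can't claim that hypothallial rhomboids occur only in this clade.

Evidence on how reliably this tissue shows the plates is thin, and reports from other labs are mixed. I'll check the same layer in a sequenced reference during the session. The stubs I was given can go in as they are.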